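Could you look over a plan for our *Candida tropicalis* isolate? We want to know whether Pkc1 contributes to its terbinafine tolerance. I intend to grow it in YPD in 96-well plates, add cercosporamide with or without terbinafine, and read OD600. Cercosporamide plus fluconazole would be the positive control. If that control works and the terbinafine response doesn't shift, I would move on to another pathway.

Most people would begin with the selective inhibitor and that very control, but the control vouches only for the fluconazole pairing. In a clinical *Candida albicans* isolate in YPD, cercosporamide increases inhibition by fluconazole and fenpropimorph while failing with terbinafine. Staurosporine works with all three, and *PKC1* deletion sensitizes laboratory strains to terbinafine. Whether the inhibitors also disagree in *C. tropicalis* isn't established, so check directly.

Find doses at which terbinafine and each inhibitor separately leave most growth intact. The *C. albicans* conditions give you a starting point of 2 µg/mL terbinafine, 37.5 ng/mL staurosporine and 100 µg/mL cercosporamide, for 48 hours at 30°C. On a single plate, run vehicle, staurosporine and cercosporamide, each with and without terbinafine. Express growth as a fraction of the corresponding antifungal-free wells, and look for a fall relative to vehicle.

A split result won't tell you which inhibitor misleads, particularly as staurosporine blocks many kinases. If either enhances terbinafine, stay with Pkc1 and settle its role by deleting and restoring the gene.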